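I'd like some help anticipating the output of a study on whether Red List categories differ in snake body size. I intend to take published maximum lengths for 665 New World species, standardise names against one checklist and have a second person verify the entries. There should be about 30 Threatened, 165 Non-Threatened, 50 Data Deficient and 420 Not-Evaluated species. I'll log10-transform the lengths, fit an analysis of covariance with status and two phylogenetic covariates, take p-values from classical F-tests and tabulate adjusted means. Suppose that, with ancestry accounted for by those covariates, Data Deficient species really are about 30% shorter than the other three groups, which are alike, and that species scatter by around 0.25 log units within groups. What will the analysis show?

Classical F-tests were built for independent experimental units, whereas related snakes inherit similar sizes. If two covariates left substantial resemblance within genera, and status also clustered there, your p-values would be too small. You are supposing that the covariates account for ancestry, though, and the sampling variance would have to more than double to bring the expected result to borderline significance. With real data, check the residuals for phylogenetic signal and use phylogenetic least squares if it remains.

Unequal group sizes are harmless given similar scatter, and mainly limit comparisons with the 30 Threatened species. A 30% reduction is 0.155 log units. Comparing 50 species with the other 615 gives a standard error of about 0.037, so the difference is roughly four standard errors, somewhat less if status correlates with the covariates.

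You should therefore see a clear status effect, with F roughly 7 on 3 and 659 degrees of freedom, p typically below 0.001, and power around 95%. The Data Deficient adjusted mean should lie about 0.15 log units below three similar means. Its contrasts with Non-Threatened and Not-Evaluated species should be clear (t near 4), while that with Threatened species (t near 2.7) could miss significance after multiplicity correction.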